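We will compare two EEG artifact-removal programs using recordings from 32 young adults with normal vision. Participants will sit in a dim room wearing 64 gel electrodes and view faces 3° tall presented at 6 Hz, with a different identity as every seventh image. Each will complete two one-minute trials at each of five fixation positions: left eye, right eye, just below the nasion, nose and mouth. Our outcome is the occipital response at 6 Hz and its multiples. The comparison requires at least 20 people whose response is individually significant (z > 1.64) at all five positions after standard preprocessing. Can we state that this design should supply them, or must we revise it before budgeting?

The requirement amounts to 20 of 32 participants, about 63%, passing five tests each, so the weakest fixation position matters most. The identity change deserves attention first, because it generates its own response at about 0.86 Hz and its harmonics. That response is comparatively small and sensitive to fixation, and two minutes of data might not establish it in everyone. It is not the stated outcome, however. Its seventh harmonic coincides with 6 Hz, but that contribution is stimulus-locked signal presented equally to both programs.

The 6 Hz response reflects the appearance of every image and is ordinarily large over occipital cortex. A 3° face is modest in size, but all five fixation points keep it within central vision, which has extensive cortical representation. Moving from eye to mouth may alter amplitude and topography without bringing the response near the noise floor.

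Recording time is also adequate. Each position supplies 720 stimulation cycles, and one-minute trials give frequency bins about 0.017 Hz wide, concentrating the signal while spreading the noise. The dim room may encourage drowsiness and alpha activity near the 12 Hz harmonic, but stimulation totals only ten minutes, and alpha is spread across many bins. Gel bridging would blur topography without abolishing the response, while blinks are mainly frontal and not locked to the stimulus.

The joint criterion leaves a reasonable margin. Even a pessimistic 95% pass rate at each position, with independent failures, gives about 25 qualifying participants. Actual detection at z > 1.64 should be nearer ceiling, and failures will tend to cluster in the same few poor recordings.

The authors can state that this design should supply at least 20 qualifying participants, and can budget without revision. I am highly confident of this and expect around 30 of the 32 to qualify.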